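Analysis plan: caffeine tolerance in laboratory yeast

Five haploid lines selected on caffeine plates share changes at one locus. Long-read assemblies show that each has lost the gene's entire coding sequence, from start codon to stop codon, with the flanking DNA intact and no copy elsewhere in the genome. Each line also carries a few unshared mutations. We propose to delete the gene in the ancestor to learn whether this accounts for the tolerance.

A deletion can misrepresent evolved start losses, stops or frameshifts, because those leave coding sequence that might still function. These lines retain none, so the proposed deletion recreates the observed change and will proceed as planned. We will remove the same interval in the ancestor, matching any marker in the control. Tenfold dilutions of the ancestor, deletion and evolved clones will be spotted on the original caffeine medium and on plain medium. If the deletion matches the evolved clones, we will conclude that losing the gene is sufficient.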